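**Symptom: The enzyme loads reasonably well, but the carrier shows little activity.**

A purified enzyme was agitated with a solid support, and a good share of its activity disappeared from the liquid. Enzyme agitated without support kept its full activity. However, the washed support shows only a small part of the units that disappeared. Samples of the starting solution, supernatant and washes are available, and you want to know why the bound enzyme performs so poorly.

**Possible cause:** Less enzyme may have bound than you think. Agitation with a support can inactivate enzyme that remains dissolved, and a control lacking the support cannot reveal this. Counting that loss as binding can roughly double the yield and halve the effectiveness. Evidence for that size is narrow, so measure it in your system.

**Action:** Recalculate both figures from protein.

1. Measure total protein and activity in the starting solution (P₀, A₀) and in the supernatant plus washes (P₁, A₁). Blank the protein assay with buffer agitated with support.
2. Check for precipitate, which would count as bound.
3. Compare A₁/P₁ with A₀/P₀. A fall beyond replicate error indicates inactivation in solution.
4. Report yield as (P₀ − P₁)/P₀.
5. Report effectiveness as the washed support's activity, assayed under the same conditions, divided by (P₀ − P₁) × A₀/P₀.

If specific activity fell, try gentler mixing, but compare activity per gram of support before adopting it. Do not apply this calculation to crude extracts, where the enzyme may bind selectively.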